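Dear student,

Add more and more repressor to an engineered T7 promoter in E. coli, and its output flattens out above background. Polymerase possibly gets in just after DNA replication, before the repressor returns. Anyone who models that plateau as silence predicts too much repression.

Bacterial CRISPR interference has its own false silence. Guides pairing with a gene's template strand are often thought inert, but they repress slightly, which for ribosomal genes can improve stress survival. Use them as controls and your baseline shifts. In each case, the supposed negative is still doing something.

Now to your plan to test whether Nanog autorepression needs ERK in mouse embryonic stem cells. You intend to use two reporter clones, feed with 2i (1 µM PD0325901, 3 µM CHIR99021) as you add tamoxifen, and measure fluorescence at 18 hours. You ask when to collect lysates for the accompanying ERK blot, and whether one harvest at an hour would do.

That blot must vouch for your negative over the whole experiment. Inhibited ERK is your repressed promoter, and 2i your supposedly inert guide. Any signalling that you miss could support autorepression and persuade you that ERK is unnecessary.

Unlike a steady leak, this one can arrive late. In 2i, phosphorylated ERK is undetectable for about four hours, but CHIR can bring it back from about eight, even in uninduced cells. Labs don't all agree, so find out what your clones do.

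Harvest at 1, 4, 8, 12, 16 and 24 hours. On the same membrane, run cells adapted for two passages to 1 µM PD alone in serum/LIF. Make that your main test, since it can keep ERK suppressed overnight and abolish the autorepression that 2i leaves standing.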